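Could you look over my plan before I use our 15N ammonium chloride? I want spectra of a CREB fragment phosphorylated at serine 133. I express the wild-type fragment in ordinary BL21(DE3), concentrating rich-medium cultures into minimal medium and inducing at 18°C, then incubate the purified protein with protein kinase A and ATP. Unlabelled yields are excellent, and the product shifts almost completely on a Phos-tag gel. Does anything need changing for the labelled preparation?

A snap verdict that dense, cold cultures spoil phosphoserine samples would have you buying expensive medium for nothing. That trouble arises when phosphoserine is inserted at an amber codon in cells lacking release factor 1. Ordinary amino acids slip into the site, leaving full-length protein without phosphate, and the remedy is dilute growth in complete labelled medium with warm induction.

Your phosphate is added by a kinase after purification. The ribosome reads a normal serine codon at position 133, so there is no suppression step to go wrong. I would keep your plan.

1. Build up biomass in rich medium, then collect and wash the cells.
2. Resuspend them in 15N minimal medium, give them about an hour to adapt and induce at 18°C.
3. Purify the fragment and treat it with kinase, ATP and magnesium under your established conditions.
4. Compare treated and untreated portions by Phos-tag and intact mass, looking for a gain of 80 Da.

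If some substrate remains unmodified, extend the reaction or add fresh kinase. Then remove the enzyme and record your spectra.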